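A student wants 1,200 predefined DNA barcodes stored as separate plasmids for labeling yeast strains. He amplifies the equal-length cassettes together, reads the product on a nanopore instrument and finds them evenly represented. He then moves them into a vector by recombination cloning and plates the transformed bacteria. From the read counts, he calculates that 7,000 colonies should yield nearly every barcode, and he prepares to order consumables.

The reads were collected before the cassettes entered a vector or a cell.

Question 1: Why does that timing matter?

Answer: Insertion, transformation and plating can make some barcodes common and others vanishingly rare, despite their equal lengths. His estimate is a best case, and he should be prepared to get only half. How often losses are that large is poorly established, so he must check his own library.

Question 2: How should he forecast recovery?

Answer: He should scrape far more than 7,000 independent colonies, sequence their plasmids with minimal amplification, and retain parallel plates for picking. Each barcode's read share is p, including zeros. Individually sequenced pilot clones give u, the proportion of pure, readable picks, and q, the proportion with perfect sequence. Averaging 1 − (1 − u·p·q)^N over all 1,200 barcodes predicts recovery from N picks.

Question 3: Could he just triple the picking instead?

Answer: That would barely help depleted barcodes. One present in a millionth of the colonies has only about a 2% chance of appearing in 21,000 picks. He should reclone or resynthesize such barcodes in a smaller pool.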